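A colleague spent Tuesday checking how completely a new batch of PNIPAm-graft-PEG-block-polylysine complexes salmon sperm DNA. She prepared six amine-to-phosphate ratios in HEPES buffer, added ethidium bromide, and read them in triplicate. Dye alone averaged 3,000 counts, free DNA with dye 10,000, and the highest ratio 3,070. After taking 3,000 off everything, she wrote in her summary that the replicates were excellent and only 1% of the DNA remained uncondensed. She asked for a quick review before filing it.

The 1% is not supported yet, because nothing on the plate shows what dye reads in the presence of this polymer. Copolymers of this family can suppress ethidium fluorescence by roughly 25% on their own. If hers does, the background in the top sample is 2,250 counts, and the DNA contributes 820 counts where she credited it with 70. The answer would then be about 12%. Her triplicates cannot expose the problem, since all three share the same wrong subtraction.

For now, she can give only a provisional range of about 1% to 12%. The upper end is not a firm limit, as the 25% estimate rests on little evidence and may not hold for her batch or buffer.

The repeat should go as follows.

1. Above all, make six DNA-free blanks, one for each polymer concentration. Give them the same HEPES, ethidium, standing time and any heating that the samples receive.
2. Measure these blanks (P) alongside fresh polyplexes (S), dye alone (B) and free DNA with dye (D), all in a single plate.
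3. Find the fraction quenched at each concentration from q = 1 − P/B. A common blank is acceptable only if all six values are indistinguishable from zero.
4. Convert each sample using 100 × (S − P)/(D − B). The free DNA has no polymer in it, so its proper blank is still B.
5. Plot the results against ratio and look for a plateau. Raw readings below B point to quenching, but having none does not clear the polymer.
6. Run a retardation gel to verify binding.

She should also replace "uncondensed" with "relative dye accessibility". Loose particles can keep dye out, so compactness needs light scattering. Finally, the summary should call the correction approximate, since free and DNA-bound polymer need not quench equally, and dye within the DNA may also be affected.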